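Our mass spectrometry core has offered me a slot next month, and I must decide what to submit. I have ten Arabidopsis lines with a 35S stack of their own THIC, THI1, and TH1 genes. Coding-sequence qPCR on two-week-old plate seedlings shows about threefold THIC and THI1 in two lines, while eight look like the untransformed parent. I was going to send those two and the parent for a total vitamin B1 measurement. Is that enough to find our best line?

That submission could leave your best line in the seed box. The eight ordinary-looking lines may have active transgenes and more than tenfold extra free thiamin.

Coding-sequence qPCR cannot tell which copy made a transcript, and boosting this pathway seems to lower the output of the resident genes. For THIC, a riboswitch responding to thiamin pyrophosphate (TPP) offers an explanation. THI1 can decline as well, despite lacking that switch. Both sums can therefore stay flat in a productive plant.

First, grow all ten lines and the parent on replicate plates. Collect at the same clock time, dividing each plate's seedlings between RNA and metabolite extraction.

Second, design an assay for each transgene against a transcribed feature unique to the construct, and show that the parent is negative. Calibrate these assays to a line with weak but verified overexpression. Repeat the total assays with the parent as calibrator. Because the references differ, their difference does not measure native RNA.

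Third, submit every line, and ask the core to resolve free thiamin, thiamin monophosphate (TMP), TPP, and the precursors HMP and HET. Half of each extract should receive phosphatase, so that treated minus untreated values yield the phosphorylated pools. Thiamin in the treated half should equal the molar sum of untreated thiamin, TMP, and TPP. That figure is total B1.

Finally, compare lines on transgene expression, free thiamin, and total B1 in separate columns. About nine tenths of wild-type B1 is TPP, so the total alone can hide a large gain in free thiamin. Some expressing lines will gain little, and high HET with low HMP would point to a pyrimidine shortage. Missing transgene RNA together with parental metabolite levels would suggest silencing.

This pattern has only narrow support, from plate-grown seedlings, and the repression is inferred. Primers in native-only untranslated regions would test it in your material.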